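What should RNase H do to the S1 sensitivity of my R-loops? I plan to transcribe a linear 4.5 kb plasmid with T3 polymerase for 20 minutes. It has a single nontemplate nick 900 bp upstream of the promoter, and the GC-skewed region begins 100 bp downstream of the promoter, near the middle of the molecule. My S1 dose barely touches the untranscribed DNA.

A nick in an R-loop substrate raises the question of whether the displaced strand will come back. If the hybrid starts at the nick, that strand has a free end and can fold on itself, probably into hairpins. RNase H then uncovers bare template and increases S1 cutting, giving a fragment ending at the nick and a downstream smear.

That requires the break to lie in or beside the displaced stretch. Yours is a kilobase away, behind the promoter, with ordinary duplex in between. The looped-out strand stays anchored on both sides and zips back as the RNA is removed.

Run your usual RNase H control, and expect it to erase both the slowly migrating R-loop smear and the transcription-dependent S1 sensitivity.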